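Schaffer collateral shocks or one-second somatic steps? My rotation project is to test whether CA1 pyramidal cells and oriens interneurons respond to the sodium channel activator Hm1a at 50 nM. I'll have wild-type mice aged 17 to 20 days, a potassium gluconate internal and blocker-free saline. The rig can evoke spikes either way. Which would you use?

Best answer: Ask where each stimulus enters, and how close it leaves the output to a tipping point. Small changes show up best when the signal passes through the affected machinery and ends in an outcome that could go either way. Take a shortcut around that machinery and they can disappear.

Synaptic input crosses the dendrites, where Hm1a probably increases its amplification. A somatic step probably misses that contribution, and the firing rate can stay the same in a cell that has become easier to recruit. With steps alone, you risk ending your rotation with a false negative.

So use the shocks, set to succeed about half the time. Cut angled parasagittal slices to help preserve the connections to interneurons, which are driven through the pyramidal cells. With each cell near −60 mV, aim for four to six spikes per ten stimuli at 1 Hz. Lock the intensity, add Hm1a, and score another ten. Do the same in vehicle-treated cells and compare the groups.

You might guess that stronger inhibition would silence the pyramidal cells, but expect single-shock spike probability to climb in both populations.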